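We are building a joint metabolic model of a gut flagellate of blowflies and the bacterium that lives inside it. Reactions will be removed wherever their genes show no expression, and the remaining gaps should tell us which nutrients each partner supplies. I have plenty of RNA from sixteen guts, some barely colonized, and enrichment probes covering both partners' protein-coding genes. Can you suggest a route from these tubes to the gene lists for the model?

Ordinarily one would capture both partners from a single total RNA library, but that could manufacture the very gaps you are seeking. The bacterium may return 90% coding reads while the flagellate returns only a fifth to three tenths, with rRNA multimappers consuming much of the remainder. Weakly expressed flagellate enzymes then vanish, especially in barely colonized guts, and the model credits their work to the bacterium.

1. Most importantly, make two libraries per gut. Capture the flagellate from poly(A)-selected material, where about half its mapped reads should count, and the bacterium from total RNA.

2. Confirm that every modeled gene has baits, since unbaited genes will look silent.

3. Try the least colonized gut first, because the evidence is limited and inconsistent between groups. Align to fly, flagellate and bacterium together, and measure rRNA with multimappers included.

4. Set depth to the counts you want divided by the product of the measured target-mapped and coding fractions, then add room for duplicates.

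5. Before deleting any reaction, subsample the reads and make sure the number of detected genes has stopped climbing.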